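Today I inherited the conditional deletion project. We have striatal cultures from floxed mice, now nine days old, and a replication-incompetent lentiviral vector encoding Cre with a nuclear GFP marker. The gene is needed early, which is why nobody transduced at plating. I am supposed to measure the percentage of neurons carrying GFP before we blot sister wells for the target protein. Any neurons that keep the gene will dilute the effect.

The usual move would be to pipette in the vector and wait, but that would probably leave avoidable gaps. Neurons of this age are laying down a hyaluronan mesh that appears to keep some particles from reaching the membrane. Polybrene risks killing the cells I want. My best option is to have hyaluronidase working on the mesh while the vector is present.

I will make the solution on the morning of transduction, using bovine testicular enzyme in complete medium at triple strength, or 90 U/mL. For 20 mL I need 1,800 U. Dividing by the activity on the bottle gives the weight, so a 600 U/mg lot would call for 3 mg.

My wells will finish at 900 µL. With 10 µL of vector, that means keeping 590 µL of conditioned medium, adding 300 µL of warm enzyme solution, adding the vector, and gently rocking the plate. There is no pretreatment or rinse. Then nobody should feed them for at least two full days, after which we return to exchanging a third of the medium twice a week.

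The resulting 30 U/mL is my ceiling. It should improve delivery without measurably reducing survival, but ten times as much would destroy most of a culture.

On day seven I will stain for NeuN and score GFP within that population, so glia cannot distort the percentage. Spare wells get propidium iodide and Hoechst on days three and seven to track death.

I am borrowing from sparse evidence in rat cortical cells, so my first plate will include 0, 10 and 30 U/mL. Removing hyaluronan could itself change neurites, synapses or our protein. I will compare morphology and blots with and without enzyme, and cut back or abandon it if they differ. Cre and control wells will get identical treatment. Any follow-up requiring intact perineuronal nets will need another approach.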